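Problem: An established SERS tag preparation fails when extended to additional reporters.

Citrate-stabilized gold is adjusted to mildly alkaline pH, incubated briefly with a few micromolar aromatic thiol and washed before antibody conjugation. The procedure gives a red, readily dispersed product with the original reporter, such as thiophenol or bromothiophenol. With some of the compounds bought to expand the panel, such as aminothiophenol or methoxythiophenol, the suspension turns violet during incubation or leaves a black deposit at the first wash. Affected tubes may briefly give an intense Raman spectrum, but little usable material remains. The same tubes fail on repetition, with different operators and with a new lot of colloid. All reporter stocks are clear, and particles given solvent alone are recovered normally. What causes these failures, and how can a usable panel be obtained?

The likeliest cause is loss of electrostatic stabilization as the thiol displaces citrate. Electron-donating para substituents such as amino and methoxy leave less negative surface charge, despite their polarity, while withdrawing groups preserve more. Aminothiophenol can also bridge particles through its amine. The brief, intense spectrum comes from hot spots in the aggregates, and the controls argue against solvent, operator or colloid faults.

To build the panel:

1. Shortlist para substituents with strongly positive Hammett constants (σp), such as nitro, cyano and trifluoromethyl, then choose by spectral separation. The ranking is only a guide, so check each through a wash.
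2. Titrate each reporter separately from about 0.1 to 4 µM. Choose a dose below that causing a long-wavelength absorbance shoulder.
3. Stabilize marginal tags before washing with 2 to 5 µM of 5 kDa thiol-PEG for at least an hour, including carboxyl PEG for antibody coupling. This should rescue tubes that fail only on spinning.
4. For tubes that turn violet during incubation, add about 0.2 µM PEG before the reporter, then complete the coating afterwards. A full layer added first can exclude reporter.
5. Spin gently, starting near 2,000 g for ten minutes for 60 nm gold.
6. Aim for about 80% absorbance recovery and stability in assay buffer. Compare brightness only among dispersed samples, or you will select for aggregation.

Replace persistent failures with charged reporters such as 4-mercaptobenzoic acid. If a difficult reporter is essential or long storage is needed, silica encapsulation is worth the extra development.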